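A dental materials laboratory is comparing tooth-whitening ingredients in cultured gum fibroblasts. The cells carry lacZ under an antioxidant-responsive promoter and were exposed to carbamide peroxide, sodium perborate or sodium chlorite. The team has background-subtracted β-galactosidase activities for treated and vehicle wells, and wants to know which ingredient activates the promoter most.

Measured activity reflects both how much enzyme was made and how much still works. Roughly, then, enzyme fold = transcript fold × s, where s is the fraction of reporter output spared. Each oxidant can have its own s, which vehicle wells cannot reveal, so rankings can reverse.

Bypass s by ranking with RT-qPCR: given efficient amplification, fold = 2^(ΔCt vehicle − ΔCt treated), where ΔCt is target Ct minus a stable reference's Ct. Trust activity only at doses that spare both preformed enzyme in lysate and a constitutive fusion's activity relative to its mRNA.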